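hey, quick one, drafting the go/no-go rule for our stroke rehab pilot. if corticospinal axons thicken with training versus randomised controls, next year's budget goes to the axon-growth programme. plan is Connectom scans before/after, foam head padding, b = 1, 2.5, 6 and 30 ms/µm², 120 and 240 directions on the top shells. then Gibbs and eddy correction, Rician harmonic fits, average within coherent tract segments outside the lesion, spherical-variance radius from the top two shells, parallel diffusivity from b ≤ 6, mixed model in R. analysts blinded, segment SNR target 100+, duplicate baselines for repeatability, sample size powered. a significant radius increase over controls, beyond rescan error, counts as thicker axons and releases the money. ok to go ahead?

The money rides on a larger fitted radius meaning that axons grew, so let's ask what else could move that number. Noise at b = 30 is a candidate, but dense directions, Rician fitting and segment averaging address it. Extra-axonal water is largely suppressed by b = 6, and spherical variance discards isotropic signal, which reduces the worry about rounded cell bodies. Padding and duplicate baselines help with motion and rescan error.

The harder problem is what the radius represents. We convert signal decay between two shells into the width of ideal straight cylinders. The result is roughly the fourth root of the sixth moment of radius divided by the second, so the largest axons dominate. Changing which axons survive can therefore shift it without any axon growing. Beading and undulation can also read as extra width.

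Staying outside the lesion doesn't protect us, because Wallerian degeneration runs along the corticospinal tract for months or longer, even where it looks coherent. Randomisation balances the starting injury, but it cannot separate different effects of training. Must those effects be in axons at all? Degenerating tracts contain reactive glia, which training may also change. Their round bodies cancel from spherical variance, but their processes restrict water much as axons do, and any net alignment lets that signal through. Since wide structures dominate the fit, thicker glial processes could give us a repeatable increase over controls with every axon unchanged.

We can check the model without extra scanning. The same two shells give a spherical-mean radius, which must match the spherical-variance radius if both describe one set of cylinders. Glia are likely to weigh differently in the two, whereas a rescan just repeats the bias.

I would not fund on the present rule. We should compare the two radii in each segment at b = 6 and 30, and read a persistent offset beyond noise as a sign that the axon-only model fails. Even agreement cannot exclude glia or altered axon survival, so we should call any increase a change in apparent radius and hold the budget until independent evidence, such as matched animal histology, shows thickening.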